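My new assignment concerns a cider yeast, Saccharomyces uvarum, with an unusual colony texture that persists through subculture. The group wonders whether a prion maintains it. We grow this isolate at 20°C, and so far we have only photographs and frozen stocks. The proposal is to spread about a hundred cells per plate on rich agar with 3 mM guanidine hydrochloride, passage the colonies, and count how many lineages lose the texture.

Sparse cells on cool plates worry me. In S. cerevisiae, this concentration does little harm at 30°C yet can block colony formation near 22°C. I don't know whether that carries over to our species, so I'll find out before committing to passages.

Using the warmest temperature that suits the isolate and its trait, I'll plate dilutions on 0, 0.5, 1, 2 and 3 mM, including the planned hundred-cell inoculum. Laboratory wild-type S. cerevisiae will go alongside, and also at 30°C as a medium check. I'll track colony size, wait for stragglers, and divide treated by untreated counts after correcting for dilution.

The strongest dose giving dependable single colonies becomes my candidate. It might be too weak to cure, so I'll passage a known prion reporter in parallel and score everything off drug against untreated lineages. Even a cured reporter won't prove inhibition in another species, so persistent texture would call for transient dominant-negative Hsp104.

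Empty plates wouldn't show that this yeast needs Hsp104. That claim would require a deletion reproducing the defect without guanidine.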